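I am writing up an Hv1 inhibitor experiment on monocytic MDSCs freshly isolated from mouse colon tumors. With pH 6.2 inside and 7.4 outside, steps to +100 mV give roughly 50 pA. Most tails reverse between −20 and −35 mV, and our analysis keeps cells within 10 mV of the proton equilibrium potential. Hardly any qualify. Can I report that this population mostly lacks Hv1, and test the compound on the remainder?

That report could label genuine Hv1 cells as negative and base the drug result on an unrepresentative handful. A 50 pA current leaves such a small tail that residual leak can pull reversal far from the predicted −70 mV toward zero. Your filter cannot establish absence. Collect new recordings as follows.

First, keep your pH gradient, with strong buffering and impermeant ions. Replace the repeated steps, which these cells seem to tolerate badly, with a two-second ramp from −60 to +150 mV. Deliver it from −80 mV at intervals of 10 to 15 seconds.

Next, correct each trace individually. Confirm that −60 to −30 mV is linear and subthreshold, fit aV + b there, and calculate I(corrected) = I(measured) − (aV + b) at all voltages. Take the mean near +145 mV from two or three stable traces. Without this correction, even a 2 GΩ seal adds around 70 pA and dilutes apparent inhibition.

Then test identity by lowering bath pH to 6.4, 6.2 and 5.7 before returning to 7.4. Look for a reversible loss of current, with activation starting near −15 mV and shifting positive by about 40 mV per pH unit. Admit cells that show this response, hold a steady baseline and leak, and clearly exceed subtraction error. Do not demand a reversal value. These rules are reasoned rather than validated, so derive numerical limits from your own noise and drift.

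Now apply the compound at pH 7.4 and report the plateau fraction of baseline against time-matched vehicle. Add 200 µM ClGBI only at the end, because recovery is slow. Roughly 75% inhibition supports the pH evidence.

Finally, measure reversal with and without compound in transfected or granulocytic cells, as an indirect check that it does not simply change internal pH. State in your paper that ramps cannot cleanly distinguish block from slowed or shifted opening.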